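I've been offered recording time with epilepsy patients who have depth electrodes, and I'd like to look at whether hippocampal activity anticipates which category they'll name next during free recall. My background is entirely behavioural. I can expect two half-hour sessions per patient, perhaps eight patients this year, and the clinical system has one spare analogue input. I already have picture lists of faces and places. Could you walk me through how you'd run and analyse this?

I'd train a face versus place classifier on viewing data, then test it during recall. With eight patients, treat this as a pilot.

1. Confirm ethics approval and electrode coverage, and find a collaborator to help localise contacts and recognise epileptic activity.
2. Use the spare input for microphone audio, so speech shares the neural clock. Mix in sync pulses at picture onset, keep a separate good audio recording and sample continuously at 1 kHz or more.
3. Run about eight lists of 12 named pictures per session, mixing categories. Allow three seconds per picture, 20 seconds of arithmetic and 60 to 90 seconds of recall. Expect perhaps 60 to 90 recalls per patient.
4. Mark speech onsets by hand. Use bipolar referencing, and exclude seizure onset contacts and epochs with interictal spikes.
5. Extract theta (3 to 8 Hz) and high frequency (70 to 150 Hz) power from the 1.5 seconds before speech. Cut the data at onset before filtering to prevent leakage, and drop windows containing earlier speech.
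6. Fit regularised logistic regression per patient, and test AUC against permutations. If transfer from viewing fails, train on recall, holding out whole lists.
7. Base any claim of prediction on past-only windows taken regularly throughout the silences, each labelled with the next category named. Aligning to speech omits times when the same pattern led to nothing, so slow fluctuations can look anticipatory and still pass permutation tests.

The other main trap is that people recall in category clusters, so apparent anticipation may reflect the previous word. Balance stay and switch transitions in the aligned analysis. In step 7, keep natural frequencies and check that you beat a model using only the previous category.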